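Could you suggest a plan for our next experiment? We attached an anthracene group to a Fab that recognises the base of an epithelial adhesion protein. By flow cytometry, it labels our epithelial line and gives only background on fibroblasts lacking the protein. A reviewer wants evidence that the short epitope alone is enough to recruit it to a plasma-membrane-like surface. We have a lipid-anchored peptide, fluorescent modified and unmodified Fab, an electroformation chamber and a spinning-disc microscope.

Most people would put the peptide into 2:2:1 POPC:cholesterol:sphingomyelin and look for rings. However, cholesterol helps aromatic conjugates bind bare vesicles without epitope, something your fibroblasts' glycocalyx probably prevents. Build in about 3 mol% DSPE-PEG2000 to replace that barrier. Since this amount has been established for only one Fab, try 0–5 mol% without peptide first, and use the minimum that lowers anthracene-Fab staining to the unmodified background. Then show the reviewer that these coated vesicles recruit your conjugate with intact peptide, but not with an alanine mutant or none.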